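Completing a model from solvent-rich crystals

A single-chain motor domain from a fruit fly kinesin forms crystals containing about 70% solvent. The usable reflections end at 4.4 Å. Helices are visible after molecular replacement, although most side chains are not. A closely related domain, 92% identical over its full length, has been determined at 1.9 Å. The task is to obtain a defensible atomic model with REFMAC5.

Such data arise when loosely packed molecules vary in position, erasing fine detail. Any added information then looks welcome, including riding hydrogens, which need no new parameters. Nevertheless, beyond the 3 Å mark on the low-resolution side, they commonly lift REFMAC5's R free by about half a point. Exclude them with MAKE HYDROGEN NO. The reason remains unknown, and refining both ways tests your own case.

Let the program choose the X-ray weight. Guide the model with ProSMART homologue restraints for 40 cycles, then release it into the data with 20 cycles using jelly-body restraints instead, at sigma 0.01.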